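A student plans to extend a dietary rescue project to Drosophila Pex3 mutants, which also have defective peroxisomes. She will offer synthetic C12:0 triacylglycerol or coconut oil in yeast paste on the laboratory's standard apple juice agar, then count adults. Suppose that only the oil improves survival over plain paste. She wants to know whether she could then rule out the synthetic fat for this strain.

Question 1. Why would rejection be premature?

Standard fly agar contains the antifungal nipagin. In Pex19 null mutants on apple juice agar, it hides the benefit of synthetic C12:0 and C14:0 triacylglycerols, and leaving it out reveals rescue. Coconut oil helps those flies even with nipagin, so a working oil control offers no protection against this mistake. The effect is established for Pex19, which gives her a reason to check for it in Pex3 without assuming the answer.

Question 2. How should she carry out that check?

First, she pours fresh plates containing 2% agar, 2.5% sucrose and 25% apple juice. Half receive the usual nipagin and half receive none. This is the essential comparison.

Second, she makes fresh paste with 42 g of yeast and 10 ml of tap water. She leaves one portion plain, adds 5% coconut oil to another, and adds the synthetic fat to a third at a starting dose of 5%.

Third, she assigns mutants to all three diets on both agars, and does the same with healthy larvae to reveal harm from the preparation. Each of the twelve conditions gets five plates of 25 first instars, all reared in one batch.

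Finally, she records microbial growth and divides each plate's adult count by 25. With plates as replicates, she calculates the benefit on each agar by subtracting mean survival on plain paste from mean survival with the supplement.

Question 3. What would justify a conclusion?

A benefit from the synthetic fat that appears only without nipagin indicates masking. Failure on both agars, or an equal rise in every group when nipagin is omitted, would instead send her to examine purity, dose and uptake. She should keep the fat as a candidate until this comparison is complete, and report each result together with its medium.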